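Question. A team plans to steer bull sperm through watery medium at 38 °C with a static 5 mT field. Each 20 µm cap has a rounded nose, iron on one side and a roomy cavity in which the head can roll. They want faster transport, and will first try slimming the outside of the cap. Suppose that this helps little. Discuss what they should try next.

Model answer. Slimming treats an attachment purely as a burden on a motor of constant output. Yet this attachment is also the motor's mounting. An active, flexible filament responds to the way its end is supported, and the resulting change in its beat can matter as much as resistance from the fluid.

Two things support the head here: the cavity walls, and the field that aligns the cap. By attending only to the exterior, the team would miss both, and might wrongly decide that the design had reached its limit.

What each contributes has to be known from measurement. A static 5 mT field can increase speed about 1.6-fold through greater distance per beat, with frequency unchanged, probably because restraining yaw modifies the waveform. Their plan already includes this benefit, and 10 mT should add little. Cavity shape acts mainly on frequency, which is roughly half as high again when a flattened cavity locks the head.

They should therefore flatten the cavity and keep 5 mT. Since these sizes are only provisional, they should record both designs with the field on and off, at about 500 frames per second for three seconds. Comparing frequency and distance per beat separately should show the cavity improving the first and the field the second. The final choice should go to the cap that advances fastest in the intended direction under the working field.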